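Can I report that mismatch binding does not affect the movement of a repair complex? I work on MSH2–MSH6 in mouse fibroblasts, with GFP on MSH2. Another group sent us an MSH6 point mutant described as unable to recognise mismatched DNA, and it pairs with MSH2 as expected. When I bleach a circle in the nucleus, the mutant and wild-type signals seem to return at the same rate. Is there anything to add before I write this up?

Yes, you need evidence that the mutant is defective in your hands. A protein that still binds mismatches would give exactly those curves, and published mutants do not always behave alike between labs. Run a gel shift with matched and mismatched DNA, plus a repair assay, with wild type alongside.

Then check what else the substitution changed. Pairing with MSH2 says nothing about the outside contacts that largely set mobility. Purify through the GFP tag, blot for MSH6 and endogenous partners such as PCNA, and compare partner signal per recovered complex across replicates. Do this for any replacement mutant too. One that loses a slow partner can recover faster and persuade you that mismatch binding mattered after all.

If recognition is abolished, partners are retained and recovery is still normal, you can write that mismatch binding is probably not a major determinant of bulk mobility under your conditions. Keep the word "bulk", because photobleaching averages all tagged molecules and may miss the few engaged in repair. A second, independently validated mutant would strengthen the claim.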